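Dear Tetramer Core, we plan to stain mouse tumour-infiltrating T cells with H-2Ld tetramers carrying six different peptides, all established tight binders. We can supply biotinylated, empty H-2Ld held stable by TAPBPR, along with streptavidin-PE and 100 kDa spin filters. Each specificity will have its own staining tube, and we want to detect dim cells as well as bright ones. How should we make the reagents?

Dear colleagues,

Poor peptide affinity is the usual fear with custom tetramers, but your six are already known to bind well. What catches our attention is that each peptide has to evict a protein that is already in residence.

A helper that holds a binding site open can also loosen the grip of the incoming ligand, so the changeover may take much longer than the ligand's ordinary affinity suggests. Washing cannot finish the job, because a filter passes only the helper that has already let go.

Your helper is TAPBPR, which widens the peptide groove. If it leaves H-2Ld slowly, a brief incubation will give partly loaded tetramers, and the dim cells will be the first to drop out of your counts. That is only a suspicion for your allele, since human HLA-A*02:01 can shed the chaperone within an hour. With mouse H-2Dd, however, even a high-affinity peptide leaves TAPBPR attached after an hour and exhaustive washing, and half-maximal staining takes about 2.5 times more tetramer.

We would therefore begin with the H-2Dd procedure. Give the tetramers a tenfold molar excess of peptide over MHC monomer, overnight at 4 °C. Block with biotin, then wash each preparation separately with about 1,000 volumes of PBS on your filters. Run the retained material on SDS-PAGE beside a no-peptide control, and accept it when the TAPBPR band at 45–50 kDa has gone. Shorten the incubation only if a time course shows that the band disappears completely sooner.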